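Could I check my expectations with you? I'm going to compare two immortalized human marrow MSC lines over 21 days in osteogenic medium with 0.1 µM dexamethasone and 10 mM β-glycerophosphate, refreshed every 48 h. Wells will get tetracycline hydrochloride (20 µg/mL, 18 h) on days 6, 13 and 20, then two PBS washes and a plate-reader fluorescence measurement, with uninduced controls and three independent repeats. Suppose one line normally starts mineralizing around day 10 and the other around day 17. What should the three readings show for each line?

Let's put the pulses on a timeline. Each lasts 18 hours, so we read at about days 7, 14 and 21. Tetracycline binds accessible calcium phosphate and stays through PBS washes, so we see mineral present by the end of each pulse, including retained earlier label if we reuse wells.

Now we should ask whether the label changes the process. Tetracycline can inhibit mitochondrial translation and interfere with crystal growth. Our 20 µg/mL is about 40 µM, against roughly 1.8 mM calcium, so calcium depletion is negligible. Some cellular effect is possible, but exposure totals only 54 hours in three weeks, with about six days of recovery between pulses. To change the pattern, it would have to delay onset by about four days, and only one pulse precedes the early line's onset and two precede the late line's. A modest change in amplitude is more plausible than that delay.

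We might also pick up background from cells and plastic, but labelled uninduced wells estimate that. Small differences in cell density could blur the very first deposits, though they should not rival established mineral.

So we expect both lines to sit near their uninduced controls after the day 6 pulse. After day 13, the early line should be clearly positive while the late line remains near baseline. After day 20, the early line should be higher again, and the late line should show its first rise, probably still below the early one. That final ranking is less certain, because onset does not fix deposition rate.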